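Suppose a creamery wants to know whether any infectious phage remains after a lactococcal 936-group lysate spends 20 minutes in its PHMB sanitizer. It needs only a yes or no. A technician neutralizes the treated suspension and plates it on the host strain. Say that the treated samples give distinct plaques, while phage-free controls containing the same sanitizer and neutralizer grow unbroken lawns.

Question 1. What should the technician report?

Report that infectious phage survived the treatment. A plaque develops when at least one infectious phage multiplies in the lawn. The phage-free controls have no plaques, so neither the host culture nor the reagents account for those on the test plates.

Question 2. When do plaque counts after PHMB treatment need more care?

They need it when someone wants to say how much phage was inactivated. With a PHMB sanitizer, titers of these phages can rise and fall across contact times and dilutions. Phages may be clumping so that several share a plaque, or leftover sanitizer may be suppressing plaques. Anyone reporting a log reduction should first check neutralization and compare several times and dilutions, giving only minimum survival if the titers conflict.

Question 3. Why can this technician go ahead without that work?

The creamery asked only whether anything survives. Either possible effect would hide survivors, and neither could make inactive phages produce plaques. The plates already settle the question, so the technician should tell the creamery yes.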